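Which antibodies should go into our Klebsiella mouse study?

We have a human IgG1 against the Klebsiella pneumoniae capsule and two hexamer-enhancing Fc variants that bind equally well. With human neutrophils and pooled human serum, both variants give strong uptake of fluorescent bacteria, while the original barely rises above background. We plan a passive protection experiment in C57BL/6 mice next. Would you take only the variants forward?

Best answer: Choosing from human serum alone is customary, but your mice will supply their own complement. A wild-type IgG1 that looks inactive in human serum can drive uptake in mouse serum and protect mice. Repeat the titrations with human neutrophils and 2.5% C57BL/6 serum, which is usually enough. Run each antibody with that serum heat-inactivated too (56°C, 30 minutes), and choose from the mouse curves. The evidence comes from one pneumococcal antibody, so check it for Klebsiella by testing your original in mice at the variants' dose and threefold higher.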